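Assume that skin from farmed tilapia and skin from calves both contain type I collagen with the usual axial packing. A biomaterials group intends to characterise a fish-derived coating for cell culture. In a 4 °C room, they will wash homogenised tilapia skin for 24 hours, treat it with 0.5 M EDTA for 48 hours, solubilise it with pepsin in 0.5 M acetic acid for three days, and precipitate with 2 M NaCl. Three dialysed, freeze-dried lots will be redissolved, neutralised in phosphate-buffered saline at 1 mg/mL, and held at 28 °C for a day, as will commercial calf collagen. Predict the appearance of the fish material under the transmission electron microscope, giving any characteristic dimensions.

Banded fibrils form when intact triple helices, about 300 nm long, pack side by side with a regular stagger. The question is therefore whether three days of acid and pepsin leave those helices intact. At 4 °C they do. Acetic acid separates the molecules without unfolding them, and pepsin trims the non-helical telopeptides while sparing the folded helix. Losing the telopeptides slows assembly and can give thinner, less tidy fibrils, but the helix itself carries the interactions that set the stagger, and a day allows ample time.

Tilapia is a warm-water fish whose collagen unfolds at roughly the low to middle thirties Celsius, so 28 °C is suitable. Neutral saline and 1 mg/mL also favour assembly.

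After negative staining, the fish material should appear as a network of fibrils, micrometres long and roughly tens of nanometres to a hundred or so wide. They should show alternating dark gap and light overlap bands with a repeat of about 67 nm, perhaps slightly less after drying, essentially matching the calf collagen.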